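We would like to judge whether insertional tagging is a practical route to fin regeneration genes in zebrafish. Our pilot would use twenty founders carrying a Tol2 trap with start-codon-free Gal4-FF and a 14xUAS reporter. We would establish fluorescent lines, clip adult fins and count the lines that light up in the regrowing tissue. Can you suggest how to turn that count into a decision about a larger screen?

A hasty reading of zero hits would blame fin biology when the pilot might have produced no lines to test. Gal4-FF delivers at most a third of Gal4-VP16's yield in such traps. Why so few? My best guess is that the reporter stays too faint to spot. Even with Gal4-VP16, twenty preselected founders give only about three lines. Bright Gal4-VP16 larvae can look healthy, though you should compare adult regrowth in carriers and noncarrier siblings. Rebuild with Gal4-VP16, allow seven preselected founders per line wanted, and judge hits per confirmed line.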